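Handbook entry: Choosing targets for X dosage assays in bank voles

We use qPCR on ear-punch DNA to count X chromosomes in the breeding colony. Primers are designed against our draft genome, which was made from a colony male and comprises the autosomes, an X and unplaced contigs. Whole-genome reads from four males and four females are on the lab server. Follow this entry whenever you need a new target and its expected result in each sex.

1. Treat the chromosome label as provisional. A male assembly listing no Y can hide megabases of Y inside its X or autosomes, so females may lack your target or reference.

2. Map the reads and divide each vole's depth by its autosomal depth, to remove differences in sequencing effort.

3. Plot both sexes in windows along every chromosome, because chromosome averages conceal misplaced blocks. Keep zero-coverage sites, since they carry the signal. Widen windows until autosomal ratios settle.

4. Calculate S = 1 − (mean female depth / mean male depth). Expect −1 for X-specific sequence, 0 for autosomal or pseudoautosomal sequence and 1 for Y.

5. Flag S above about 0.7 as candidate Y, which allows for some mismapped female reads. Leave intermediate scores unassigned, because real Y can miss this cutoff.

6. Confirm candidates by PCR, expecting product only in males, and exclude those blocks from dosage assays.

7. Choose targets near −1 and references near 0. Females should then amplify one normalised cycle earlier. Verify this in known animals, since primers can bind elsewhere.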